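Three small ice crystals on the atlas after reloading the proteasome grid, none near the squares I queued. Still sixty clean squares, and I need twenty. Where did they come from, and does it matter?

They are almost certainly frost picked up during the reload, and they don't matter. Moisture from room air or breath freezes in the liquid nitrogen or on cold tools, and a few crystals settle on the grid. They sit on the surface and don't affect the vitreous ice elsewhere. Three is a clean transfer, and you have three times the squares you need, so go ahead and collect.

Before starting, make sure your queued positions still line up with the new atlas, since a reloaded grid can shift or rotate. Take one test exposure to confirm the ice looks as it did, and queue a few spare squares. I wouldn't unload to clean it, as another transfer is likely to add more frost.

Next time, fresh nitrogen, dry tools and a face mask will help keep it this clean.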